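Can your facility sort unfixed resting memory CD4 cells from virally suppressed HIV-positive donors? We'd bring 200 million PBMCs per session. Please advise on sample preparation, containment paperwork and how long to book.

I'm an AI assistant rather than a facility, so your core will need to confirm, but this sort is routine where live HIV-positive samples are approved. Ask whether they have a sorter in a biosafety cabinet with validated aerosol containment. Viral suppression doesn't remove the requirement, which is usually enhanced BSL-2 or BSL-3, depending on the institution.

Start the paperwork first, as it can take weeks. Expect to need biosafety committee approval that specifically covers unfixed sorting, ethics approval, the core's sample risk form, bloodborne pathogen training records, and an exposure plan with prompt access to prophylaxis. Have recent viral loads and hepatitis B and C status available, and transport cells in sealed secondary containers.

Enrich CD4s by negative magnetic selection beforehand, which should reduce 200 million PBMCs to around 30 to 60 million cells. Stain for viability, CD3, CD4, CD45RA or CD45RO, and CD25, CD69 and HLA-DR. The last three can share a dump channel. Resuspend at 10 to 20 million per mL in calcium-free and magnesium-free PBS with 2% serum and 1 mM EDTA, and filter through 35 to 40 µm mesh just before sorting. Treat thawed cells with DNase before they meet EDTA. Bring unstained, single-stain and fluorescence-minus-one controls, plus serum-coated polypropylene collection tubes containing medium.

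Book four hours for the first session. At about 10,000 events per second on a 70 or 85 µm nozzle, the enriched sample takes one to two hours, with the rest going to setup, purity checks and decontamination. A 100 µm nozzle may double the sorting time, and unenriched PBMCs would need about six hours of sorting alone. Expect roughly 8 to 20 million resting memory cells, or fewer with low CD4 counts.

If no local core accepts these samples, use a magnetic memory CD4 kit followed by CD25, CD69 and HLA-DR depletion. That is often the better choice anyway unless you need individual memory subsets or the highest purity.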